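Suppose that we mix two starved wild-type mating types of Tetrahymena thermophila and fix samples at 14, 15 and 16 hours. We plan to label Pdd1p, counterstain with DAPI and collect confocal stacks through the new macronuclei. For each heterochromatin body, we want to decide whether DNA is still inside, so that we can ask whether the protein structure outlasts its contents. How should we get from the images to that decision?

Most people would divide each body's DAPI intensity by that of the surrounding nucleus and call a low ratio empty. To see why this fails, consider how the signal arises. After background subtraction, it is roughly:

Signal = DNA present × label bound per unit of DNA × light detected per bound label.

The ratio reports DNA only if the last two factors are the same inside and outside the body. At 14–16 hours, however, these bodies stain poorly with DAPI and intensely with an anti-DNA antibody. The two labels cannot both be tracking DNA amount alone. Fluorescence in situ hybridization (FISH) also places the eliminated element Tlr1 inside the bodies at 14 hours, so a DAPI cutoff would call DNA-containing bodies empty.

The procedure follows from this.

1. Outline bodies as discrete Pdd1p foci, so that selection does not depend on a DNA stain. Rely mainly on the 14-hour sample, since most exconjugants lose Pdd1p staining by 15 hours.

2. Stain with an anti-DNA antibody and use that channel to assess whether DNA is present. This is the step that changes the answer.

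3. Prepare one DNase-treated slide and one without the anti-DNA antibody. Both should lose the signal. Resolve anything that remains before attributing the staining to DNA.

4. For support, hybridize a Cy3-labeled Tlr1 probe and then immunostain for Pdd1p. Overlap shows that Tlr1 is present, without measuring total DNA or showing whether it has been excised.

The same equation limits what the antibody tells us. The DNA might be concentrated and bind DAPI poorly, or cut or exposed DNA might attract extra antibody. Neither explanation is proven, so neither signal can be converted to a concentration. Report each label as staining relative to the surrounding nucleus, and count bodies with a validated antibody signal as containing DNA.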